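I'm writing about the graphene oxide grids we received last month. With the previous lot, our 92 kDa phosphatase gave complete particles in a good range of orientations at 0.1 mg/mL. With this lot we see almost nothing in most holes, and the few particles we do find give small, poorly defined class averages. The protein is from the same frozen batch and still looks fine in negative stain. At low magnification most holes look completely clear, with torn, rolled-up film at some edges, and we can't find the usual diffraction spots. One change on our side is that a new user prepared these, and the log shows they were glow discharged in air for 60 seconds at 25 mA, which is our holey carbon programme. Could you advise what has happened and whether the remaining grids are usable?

The glow discharge almost certainly stripped the graphene oxide. A 60 second air plasma at 25 mA is enough to destroy a film only one or a few layers thick, which fits the clear holes, rolled edges and missing diffraction spots. Without the film to concentrate it, 0.1 mg/mL is too dilute for open holes, and the few particles you see have probably been damaged at the air-water interface.

Any grids that were not discharged should be usable, although poor coverage or shipping damage in this lot remains a less likely possibility. To check, put one untreated grid into the microscope dry and take diffraction patterns from about 20 holes across several squares. An intact monolayer can be almost invisible, so rely on the hexagonal spots at about 2.1 Å. If most holes show them, the lot is fine. If untreated grids are also bare, send us the images and lot number so that we can look into replacing them.

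For your next session, skip the glow discharge, since graphene oxide is already hydrophilic. Apply 3 to 4 µL at 0.1 mg/mL to the coated side, wait about 30 seconds at 4 °C and full humidity, and blot as before. Include a grid from the previous lot if you have one. If the drop beads up, try a very gentle discharge on one spare grid, starting at about 5 seconds and 5 to 10 mA with the coated side down, and confirm that the spots survive.

The discharged grids are no longer useful as supplied, but you can recoat any unfrozen ones. Discharge them again, apply 3 µL of 0.2 mg/mL graphene oxide for a minute, blot, rinse with water and let them dry. It is also worth labelling the box "Do not glow discharge", as the new user followed what is the right routine for most other grids.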